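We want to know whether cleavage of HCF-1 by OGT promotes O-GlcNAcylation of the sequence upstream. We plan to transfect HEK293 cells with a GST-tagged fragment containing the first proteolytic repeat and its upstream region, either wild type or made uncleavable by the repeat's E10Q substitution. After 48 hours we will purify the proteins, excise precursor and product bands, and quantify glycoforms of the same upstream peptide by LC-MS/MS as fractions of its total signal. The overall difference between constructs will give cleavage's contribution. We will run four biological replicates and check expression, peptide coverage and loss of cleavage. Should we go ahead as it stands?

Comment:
We can start with the measurement. Glycopeptides ionise differently from their unmodified forms and readily lose the sugar, so our fractions won't be true occupancies. Still, we are following the same peptide in every sample, and that bias should largely carry across. Overexpression might outrun endogenous OGT, but incomplete processing is useful here because it gives us both bands.

The harder question is whether E10Q changes only cleavage. With an ordinary protease, an uncleavable substrate is a fair control because cutting and any other modification belong to separate enzymes. Here one enzyme does both jobs in one active site. The repeat's threonine-rich half docks in OGT's tetratricopeptide repeats, while E10 sits beside UDP-GlcNAc. Glutamine blocks the chemistry but preserves the docking, and removing that charge may even tighten binding. The wild-type repeat is consumed when cut, whereas the mutant remains a permanent OGT binding site next to our peptide.

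That could raise upstream glycosylation by repeatedly recruiting the enzyme, or lower it by occupying the active site. Either effect could be as large as the one we want. Equal glycosylation might then conceal a real contribution from cleavage, and a difference might reflect binding alone. Our replicates and checks of expression, coverage and cleavage would look fine in every case.

Does separating the bands rescue us? Comparing wild-type product with its precursor is informative, but product molecules have necessarily met OGT and are probably older. After 48 hours, they could carry more sugar without cleavage having caused it.

We shouldn't proceed on the planned subtraction, and we are confident of that even though the direction of the bias is uncertain. We'll run the experiment with two additions: a construct whose threonine-rich region is mutated to prevent docking, and an OGT blot of the GST pull-downs to compare retention. Reporting each band separately, we can then judge whether glycosylation tracks binding or cutting, without calling the overall difference from E10Q the contribution of cleavage.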